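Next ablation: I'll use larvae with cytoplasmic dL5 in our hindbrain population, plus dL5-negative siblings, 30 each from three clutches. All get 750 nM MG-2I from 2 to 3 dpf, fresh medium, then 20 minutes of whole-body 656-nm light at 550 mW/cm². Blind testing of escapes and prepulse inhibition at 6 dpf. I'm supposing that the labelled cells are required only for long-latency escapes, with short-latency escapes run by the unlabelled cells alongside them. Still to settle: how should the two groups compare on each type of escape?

Let's follow the damage from where it starts. MG-2I becomes an efficient photosensitizer when bound to dL5, so singlet oxygen is made inside the labelled cells. Binding is tight enough to survive the change to fresh medium, and 550 mW/cm² for 1,200 seconds gives us 660 J/cm², a substantial dose in a nearly transparent larva. We would expect ablation even with cytoplasmic dL5, and can confirm cell loss by imaging before testing.

Could the damage reach the short-latency neurons next door? Singlet oxygen survives a few microseconds at most, giving it a range of roughly 0.1 to 0.2 µm, while a neuronal cell body is around 5 to 10 µm across. Only molecules made at the very edge can escape. To kill a neighbour, that thin fringe would have to deliver a dose approaching what the target receives throughout its cytoplasm, which is unlikely. We therefore expect the adjacent circuit to survive.

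What about heating or other injury from whole-body illumination? Water absorbs very little at 656 nm, heat absorbed by pigment leaves such a small animal quickly, and unbound dye is only weakly active. Our negative siblings get the same dye and light, and both groups have three days to recover, so this should not create a difference between them.

If the supposed division of labour is right, the dL5-positive larvae should make markedly fewer long-latency escapes than their siblings, with any remainder depending on how completely the population was labelled and killed. Short-latency escapes should be similar in probability, latency and kinematics, and their prepulse inhibition should also be preserved. Because a short-latency escape pre-empts a long-latency one, we score long-latency probability among trials without a short-latency response, using stimuli that evoke plenty of them in the controls.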